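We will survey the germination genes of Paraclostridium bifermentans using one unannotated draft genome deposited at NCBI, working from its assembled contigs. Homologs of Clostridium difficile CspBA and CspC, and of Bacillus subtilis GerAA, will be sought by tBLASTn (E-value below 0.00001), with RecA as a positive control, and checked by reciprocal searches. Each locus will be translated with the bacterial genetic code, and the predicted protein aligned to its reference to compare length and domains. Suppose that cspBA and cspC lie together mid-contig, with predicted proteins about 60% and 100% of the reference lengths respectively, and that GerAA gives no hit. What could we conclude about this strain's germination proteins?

Neighbouring cspBA and cspC genes, confirmed by reciprocal searches, would match the C. difficile arrangement. The short CspBA needs more care. Its mid-contig position excludes a contig break, but one missing or extra base in the assembly could shift the frame and create an early stop. A real mutation would look identical, and recovering RecA says nothing about accuracy at this position.

We will therefore examine all three frames beyond the stop. If CspA-like sequence continues, the possibilities include a sequencing error, a true disruption and separately encoded CspB and CspA. We will inspect the raw reads, if available, and Sanger sequence a PCR product spanning the site from the same strain.

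We could conclude that the strain encodes an apparently full-length CspC and has a cspBA locus, with no GerAA homolog detectable in this draft. That suggests a C. difficile-like germination system, but whether CspBA is really truncated remains unresolved until the sequence is checked.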